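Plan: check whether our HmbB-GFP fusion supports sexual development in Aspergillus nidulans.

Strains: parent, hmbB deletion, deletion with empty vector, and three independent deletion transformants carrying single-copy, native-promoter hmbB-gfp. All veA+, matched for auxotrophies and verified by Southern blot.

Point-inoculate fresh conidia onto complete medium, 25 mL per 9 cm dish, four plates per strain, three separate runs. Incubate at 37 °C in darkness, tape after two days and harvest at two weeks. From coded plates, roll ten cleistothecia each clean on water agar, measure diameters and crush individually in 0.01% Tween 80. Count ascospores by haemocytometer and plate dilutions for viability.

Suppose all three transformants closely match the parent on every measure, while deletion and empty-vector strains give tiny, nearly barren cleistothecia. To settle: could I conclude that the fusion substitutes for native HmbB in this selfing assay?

Complementation is convincing when the deletion has a clear defect and nothing except the introduced gene plausibly explains its correction. In Aspergillus nidulans, nutritional markers and the veA allele can strongly affect fruiting, so a transformation marker could mimic rescue. Here, all strains are veA+ and matched for auxotrophies, and the empty vector leaves the defect intact. Three independent transformants make a chance suppressor or favourable insertion site very unlikely, while single copies under the native promoter reduce concern about overexpression masking a weak protein.

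The assay could mislead if it scored only the presence of fruiting bodies, because cleistothecia can form without fertile contents. Measuring diameter, ascospore number and viability covers that possibility. Rolling removes adhering conidia and Hülle cells that could otherwise inflate colony counts. Poor germination of deletion conidia might delay colony establishment, but fresh point inocula and two weeks of incubation limit that effect, and it would not explain why the transformants match the parent. Darkness, equal medium volumes and taping provide consistent conditions favouring sexual development. Since the fungus is self-fertile, no partner is present to supply native HmbB.

A subtler possibility is that some GFP is cleaved off, leaving untagged HmbB to do the work. That would matter if fluorescence were being used to locate the active protein, or if activity were being assigned strictly to the intact molecule. The present claim is only that the fusion, as expressed in these strains, replaces the native gene product in this assay, and nothing stated suggests extensive cleavage. Likewise, the tag might impair functions needed under stress or during outcrossing, but those lie outside the claim.

The plan should go ahead as written. Given the stated results, the risk of false rescue would be low, and it could be concluded with high confidence that the fusion substitutes for native HmbB in supporting cleistothecial growth and viable ascospore production under these selfing conditions.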